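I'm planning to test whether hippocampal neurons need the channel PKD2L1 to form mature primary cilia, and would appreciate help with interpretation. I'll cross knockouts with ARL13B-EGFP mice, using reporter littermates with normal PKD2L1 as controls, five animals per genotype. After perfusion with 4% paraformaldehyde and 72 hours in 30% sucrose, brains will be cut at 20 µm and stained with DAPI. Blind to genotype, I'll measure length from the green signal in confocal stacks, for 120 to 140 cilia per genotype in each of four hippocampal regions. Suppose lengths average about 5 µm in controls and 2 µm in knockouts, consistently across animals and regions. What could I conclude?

The natural reading is that hippocampal cilia are about 60% shorter without PKD2L1. That difference is well within confocal resolution, and blinding and consistency across animals make it convincing.

Because you measure the reporter, the result could mislead if knockout cilia remained full length but failed to fill with ARL13B-EGFP. However, ARL13B is a lipid-anchored protein that normally spreads along the ciliary membrane, and there is no particular reason to expect its entry to depend on this channel. Reduced entry should mainly make cilia faint or undetectable. Reproducible 2 µm profiles would require the reporter to stop, or fade from view, at a similar point in otherwise normal cilia. Unless your stacks show much dimmer cilia with fading ends, true shortening is far more likely.

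You could conclude that **PKD2L1 is needed for hippocampal primary cilia to reach or maintain their normal mature length**, although short cilia still form without it. Report the comparison using animal means, with five per genotype.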